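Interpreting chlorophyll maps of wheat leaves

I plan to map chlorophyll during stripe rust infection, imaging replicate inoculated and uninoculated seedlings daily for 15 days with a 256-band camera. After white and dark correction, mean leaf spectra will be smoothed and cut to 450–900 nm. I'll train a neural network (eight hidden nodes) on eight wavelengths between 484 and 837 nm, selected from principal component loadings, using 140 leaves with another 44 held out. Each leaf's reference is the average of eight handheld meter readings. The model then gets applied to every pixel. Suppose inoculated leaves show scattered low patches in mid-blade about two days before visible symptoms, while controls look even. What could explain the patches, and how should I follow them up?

Chlorophyll absorbs strongly in the blue and red, so losing it raises visible reflectance and shifts the red edge towards shorter wavelengths. These features are broad, and neighbouring bands carry nearly the same information. You might wonder whether keeping eight of 256 bands throws away too much, but eight spread across this range should capture most of the chlorophyll signal, and your 44 held-out leaves will show how well they do. Any small loss of accuracy applies to both groups and would not create patches only in inoculated leaves.

The likeliest explanation is early, local chlorophyll loss where the fungus is colonising the mesophyll. Stripe rust grows inside the leaf for days before flecks and pustules appear, disturbing chloroplasts around each infection site. Scattered patches fit separate colonies, and their mid-blade position may reflect where spores and dew settled.

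To follow up, align each leaf's daily images and check that the patches persist, expand and become the sites of chlorosis and sporulation. On a separate set of leaves, sample patches, adjacent green tissue and matching positions on controls before symptoms appear. Measure extracted chlorophyll in some samples, which also puts the pixel estimates on a firm scale, and stain for hyphae or quantify fungal DNA in others. Lower chlorophyll and more fungus within the patches would confirm that you are detecting infection about two days before it becomes visible.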